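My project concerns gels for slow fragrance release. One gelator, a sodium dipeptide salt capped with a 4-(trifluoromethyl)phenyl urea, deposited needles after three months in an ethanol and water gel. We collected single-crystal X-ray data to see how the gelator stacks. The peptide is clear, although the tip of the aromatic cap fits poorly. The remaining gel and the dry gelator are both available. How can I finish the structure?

Begin by asking whether the needles are still your gelator. It is a basic salt with an NH para to CF₃, and prolonged storage in wet solvent can convert that CF₃ to a carboxyl group. Evidence for this is narrow and may not extend to your peptide. However, simply spreading fluorines over several sites could give a convincing picture of the wrong molecule.

Separate some liquid from the gel and wash a few needles. Compare both with the dry gelator by accurate-mass electrospray in negative mode. The acid product weighs 23.998 Da less. The needles need their own spectrum because a minor component may crystallise selectively.

Meanwhile, refine with the cap's outermost atoms left out. Two returning peaks in a flat fork, opening to about 123°, suggest carboxyl. A three-pronged or circular distribution suggests CF₃ and, with a matching mass, justifies normal disorder treatment.

If the cap has changed, assign two oxygens and reassess protonation and sodium content. Describe the needles as a conversion product, whose stacking need not represent the fresh gel.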